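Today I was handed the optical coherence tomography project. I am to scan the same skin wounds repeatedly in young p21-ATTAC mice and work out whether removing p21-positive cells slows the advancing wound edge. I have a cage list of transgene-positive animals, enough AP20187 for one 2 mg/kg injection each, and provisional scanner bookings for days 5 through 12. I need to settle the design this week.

First I must establish zygosity and breed homozygotes for both arms. At this dose, one copy may kill too few cells, and finer imaging cannot fix that. A null result in heterozygotes would make me suspect transgene dosage.

I will also inject just before wounding and rebook the scanner for days 0–3. Edge cells translate stored p21 mRNA from around 90 minutes and matter most early. Since experience elsewhere is mixed, I will check dermal depletion by p21 protein staining at 24 hours before trusting the scans.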